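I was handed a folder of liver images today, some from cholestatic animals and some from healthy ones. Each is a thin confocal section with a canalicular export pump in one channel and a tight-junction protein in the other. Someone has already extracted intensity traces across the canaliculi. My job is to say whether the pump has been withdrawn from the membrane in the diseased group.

My instinct is to measure mid-canaliculus, but what would darkness there mean? The pump might have left, or the slice might simply have caught lumen instead of microvilli. That ambiguity probably blurs group differences. Two equally bright junction peaks tell me where membrane is in focus, so I will use those and skip the center. Summing both sides, I will divide pump signal in 0.5 µm windows on the peaks by that in the next 0.5 µm outward plus a deeper 1 µm window. Lower values, compared across animals, will indicate withdrawal.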